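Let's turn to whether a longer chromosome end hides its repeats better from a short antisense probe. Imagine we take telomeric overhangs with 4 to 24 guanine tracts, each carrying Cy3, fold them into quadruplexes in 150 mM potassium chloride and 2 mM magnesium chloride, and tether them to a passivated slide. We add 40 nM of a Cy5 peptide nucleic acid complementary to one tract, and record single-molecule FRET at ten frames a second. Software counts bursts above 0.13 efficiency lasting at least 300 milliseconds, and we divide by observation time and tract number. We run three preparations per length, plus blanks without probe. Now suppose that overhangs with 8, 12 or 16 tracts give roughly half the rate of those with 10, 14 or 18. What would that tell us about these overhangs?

Each quadruplex uses four tracts, so 8, 12 or 16 can fold completely, whereas 10, 14 or 18 leave at least two over. Might we be counting fleeting partial pairing with loops or folded tracts? Contacts of a few bases should usually end well before our 300 millisecond cutoff. Any that survived would contribute similarly per tract at neighbouring lengths, tending to flatten the contrast, and could hardly create a twofold alternation. We can therefore conclude that protection depends on how the repeats divide into quadruplexes: overhangs with a multiple of four tracts hide them better, while those with leftover tracts are about twice as accessible to the probe.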